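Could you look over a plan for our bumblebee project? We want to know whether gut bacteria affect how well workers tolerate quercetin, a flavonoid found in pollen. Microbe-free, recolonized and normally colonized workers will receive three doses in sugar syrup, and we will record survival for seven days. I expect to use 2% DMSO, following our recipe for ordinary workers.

I would redesign around 0.25% DMSO for all three groups. In young Oregon-R fruit flies on sucrose solution, 2.5% DMSO by itself kills germ-free adults even though conventional adults tolerate it. Whether that carries over to bees, or to 2%, is unproven. If it does, solvent deaths would look like bacterial protection from quercetin, and controls in the main run would warn you too late to save it.

Prepare each stock at 400 times the final dose, confirm that it dissolves, and add 125 µL per 50 mL of syrup. Before using any quercetin, give each microbial group syrup with 0%, 0.25% and 2% DMSO for seven days, with three cages per combination. Include the recolonized bees, since returning bacteria is no guarantee of normal tolerance.

Check that all groups do well on plain syrup, then adopt 0.25% throughout if it matches that survival in each. If it doesn't, test a lower level. Keep plain and vehicle syrup controls for every group, and score quercetin against the matching vehicle cages.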